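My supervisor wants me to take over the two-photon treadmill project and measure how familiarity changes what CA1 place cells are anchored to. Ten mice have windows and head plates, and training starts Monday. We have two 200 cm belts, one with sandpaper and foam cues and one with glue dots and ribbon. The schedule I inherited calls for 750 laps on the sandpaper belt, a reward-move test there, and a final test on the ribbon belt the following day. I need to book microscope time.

Reward-move data can reflect the order in which a mouse met its environments. On a second belt with the same task, goal referencing can dominate and outlast the novelty. The inherited schedule would call all of that a novelty response.

The essential extra booking is therefore a third test, after 750 laps on the second belt. If the goal fraction drops back toward baseline, I can argue for novelty. If it holds, history is more likely. I must get baselines before introducing belt two, counterbalance the starting belt, and retest a few mice that never switch, in case repeated moves or time raise the fraction.

Each test needs 100 laps before and after a 100 cm move. For fields reliable in both blocks, I will take the shortest circular peak shift d and a tolerance w from fixed-reward data. Then d ≤ w means space-referenced, d ≥ 100 − w means goal-referenced, and anything else is intermediate.

The lasting bias rests on little evidence, and other labs get different answers for unexplained reasons. My third test will show whether our rig has it.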